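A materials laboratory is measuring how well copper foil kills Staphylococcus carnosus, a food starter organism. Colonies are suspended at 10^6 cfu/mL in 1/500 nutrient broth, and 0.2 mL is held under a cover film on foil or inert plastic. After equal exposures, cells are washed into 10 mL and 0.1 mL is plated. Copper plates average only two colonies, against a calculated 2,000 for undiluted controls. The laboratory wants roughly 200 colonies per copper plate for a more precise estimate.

The copper here is solid metal, so the cells need not be sharing a fixed dose. That affects how the counts scale.

A film of volume V and density D holds DV cells. If the controls stay steady and R = log10(control count / copper count), then DV × 10^(−R) survive. Plating a fraction f gives

colonies = fDV × 10^(−R).

A balance of dissolved copper against binding sites would make R collapse as D rises. For E. coli on the metal, however, R is approximately constant over 10^5 to 10^9 cfu/mL. Continued ion release and contact killing are plausible, untested reasons. Provisionally treating R as constant gives

D = colonies × 10^R / (fV).

Here R = 3, f = 0.01 and V = 0.2 mL, so 200 colonies require 10^8 cfu/mL.

This substitution requires unchanged contact time and pre-culture, which influence R far more. Gather the extra cells from agar, as liquid growth can make them harder to kill.

Constancy rests on little evidence, differs among laboratories and cannot be presumed for staphylococci. Expose three densities simultaneously from at least three independent cultures, fit R against log10 D, and accept the scaling only if the slope's confidence interval excludes an important change.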